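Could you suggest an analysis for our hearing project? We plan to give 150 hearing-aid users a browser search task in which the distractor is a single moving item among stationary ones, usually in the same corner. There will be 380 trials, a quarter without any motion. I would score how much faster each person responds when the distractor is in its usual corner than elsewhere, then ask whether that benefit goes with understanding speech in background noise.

In online colour-singleton search this score is unreliable for individuals, so take the same precautions with motion. A null could be uninformative, and a correlation could rest on a few listeners.

Estimate split-half reliability with and without bivariate outliers, flagged by minimum covariance determinant on odd-trial and even-trial scores. Your expected correlation cannot exceed √(benefit reliability × speech reliability). If that is too small to detect, improve the task first. Otherwise, report the raw correlation alongside one controlling for capture (other-corner minus no-motion response time), calculating benefit and capture from separate halves of the other-corner trials.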